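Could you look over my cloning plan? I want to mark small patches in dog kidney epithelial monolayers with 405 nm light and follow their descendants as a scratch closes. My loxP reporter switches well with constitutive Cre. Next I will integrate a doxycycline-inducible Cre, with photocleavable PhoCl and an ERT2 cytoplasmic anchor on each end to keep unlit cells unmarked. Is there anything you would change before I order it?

Yes, order Cre-PhoCl-ERT2-linker-ERT2 instead, keeping Cre full length and its N-terminus free. In stable inducible cells, your layout can turn red under light without recombining anything, possibly because each enzyme needs two successful cuts. With both anchors behind one PhoCl, a single cut removes them together. Keep the second ERT2, since one alone leaks heavily.

Some background will remain, so start with just 2-10 nM doxycycline for 24 hours, wash, and illuminate promptly. Evidence across cell types is thin, so compare reporter switching in lit and unlit monolayers five to six days later.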